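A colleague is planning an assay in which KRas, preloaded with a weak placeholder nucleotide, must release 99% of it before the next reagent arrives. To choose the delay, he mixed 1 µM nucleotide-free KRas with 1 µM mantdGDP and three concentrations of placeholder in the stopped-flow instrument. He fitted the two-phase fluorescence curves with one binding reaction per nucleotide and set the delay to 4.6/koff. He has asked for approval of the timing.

The delay depends on an off-rate that may partly describe the protein. Nucleotide-free KRas can bind slowly with no placeholder present, apparently because roughly a quarter must first leave a non-binding state. If that conversion lags behind replacement, his koff should be too small and his delay too long. This bias has not been measured directly, so he should test his own batch.

He should record protein and probe alone for the full acquisition time, then fit one-step binding by numerical integration. A rise beyond the expected hyperbolic tail calls for adding N ⇌ R, the exchange between non-binding and competent protein, to his two reactions.

That exchange should begin at equilibrium, with the competent fraction fitted from an initial 0.75. He should then refit the control and competition curves simultaneously, sharing constants, holding probe dissociation near 10⁻⁴ s⁻¹ and making fluorescence linear in bound probe.

If the two slow processes have similar rates, displacing preloaded placeholder with saturating probe will settle koff. He can then use 4.6/koff, provided the assay prevents placeholder rebinding.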